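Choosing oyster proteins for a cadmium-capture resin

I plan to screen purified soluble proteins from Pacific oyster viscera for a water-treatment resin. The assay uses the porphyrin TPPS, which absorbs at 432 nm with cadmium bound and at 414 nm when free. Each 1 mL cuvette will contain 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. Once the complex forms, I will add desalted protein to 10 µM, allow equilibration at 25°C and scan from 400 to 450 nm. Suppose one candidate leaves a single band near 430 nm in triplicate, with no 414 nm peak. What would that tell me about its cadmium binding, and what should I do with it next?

We would be tempted to read an unmoved band as cadmium staying on the porphyrin because the protein cannot compete. Before accepting that, we should see whether a good binder could leave the same spectrum. There is at least 4 µM cadmium beyond what TPPS can hold, which the protein could take up first. But 10 µM protein with one tight, vacant site could absorb all 6 µM, so the excess alone would not hide a strong binder. Slow exchange is also unconvincing, since cadmium sits above the porphyrin plane, is labile, and has been allowed to equilibrate.

What else absorbs there? Protonated TPPS has a band near 434 nm, but it forms around pH 5 and below, and desalted protein will hardly acidify 50 mM HEPES at pH 8.

Binding of the dye to the protein is harder to dismiss. TPPS has four negative charges and a large hydrophobic face, and we are offering it a fivefold excess of an unknown protein. Association commonly shifts the metal-free band to the red, often into the low 420s and sometimes further. A protein could therefore take the cadmium, bind the emptied porphyrin and leave no 414 nm peak. It could also hold the intact cadmium complex. Oyster proteins may carry zinc through desalting too, and any protein-bound zinc TPPS would absorb in this region.

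A band described only as near 430 nm cannot separate these cases from untouched complex, and triplicates would reproduce each equally well. For a resin, we need to know where the metal goes.

We should treat the result as inconclusive and keep the candidate. Weak binding is plausible, but dye binding is a real, unproven risk. Next, equilibrate protein and cadmium at the same concentrations without TPPS, ultrafilter, and measure filtrate cadmium by ICP-MS against a protein-free control.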